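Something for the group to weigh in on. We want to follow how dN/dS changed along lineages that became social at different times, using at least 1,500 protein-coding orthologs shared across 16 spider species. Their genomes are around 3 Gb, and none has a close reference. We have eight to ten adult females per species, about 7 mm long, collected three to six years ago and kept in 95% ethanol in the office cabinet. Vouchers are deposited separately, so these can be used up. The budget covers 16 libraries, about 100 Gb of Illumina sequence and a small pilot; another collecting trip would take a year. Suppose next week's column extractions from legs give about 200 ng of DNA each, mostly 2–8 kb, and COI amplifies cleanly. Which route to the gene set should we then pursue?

Good DNA would make shotgun sequencing tempting, but 100 Gb across 16 species is about 6 Gb each, or twofold coverage. That will not assemble a 3 Gb genome. Mapping to a distant reference would preferentially recover conserved sequence, and missing divergent codons or uncorrected errors could both resemble changes in dN/dS. Clean COI amplification offers little reassurance, since it needs only a short, high-copy template.

Capture would suit this DNA, but standard spider ultraconserved element baits yield short, conserved fragments and are unlikely to deliver 1,500 shared coding orthologs. Custom baits need sequence to design from and money not in the budget.

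Transcriptomes would concentrate the same 6 Gb on coding sequence without needing a reference. The obvious objection is that years at room temperature have destroyed the RNA, but that has not been measured, and a DNA extraction does not test it. Strong ethanol suppresses nucleases by dehydration and penetrates small animals quickly. Kilobase DNA suggests reasonable preservation, although RNA is more labile. Fragments of a few hundred bases would suffice, and there are expendable specimens to test before losing a year to collecting.

The usual quality checks could mislead in either direction. An integrity score mainly reflects intact ribosomal RNA, so it can condemn usable messenger fragments, while poly(A) selection would recover mostly their 3′ ends. Conversely, residual DNA can inflate apparent yield and produce reads matching genes. Assembled coding sequences spanning splice junctions would be the convincing evidence.

The route to pursue is de novo RNA sequencing of the existing specimens, using DNase-treated prosoma RNA and random-primed libraries with ribosomal depletion suited to spiders. The pilot should go first to one of the oldest and one of the youngest collections, with the remaining libraries committed only if both recover comfortably more than 1,500 shared orthologs at useful lengths. Confidence is high that shotgun sequencing would fall short, and moderate that the RNA will prove adequate.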